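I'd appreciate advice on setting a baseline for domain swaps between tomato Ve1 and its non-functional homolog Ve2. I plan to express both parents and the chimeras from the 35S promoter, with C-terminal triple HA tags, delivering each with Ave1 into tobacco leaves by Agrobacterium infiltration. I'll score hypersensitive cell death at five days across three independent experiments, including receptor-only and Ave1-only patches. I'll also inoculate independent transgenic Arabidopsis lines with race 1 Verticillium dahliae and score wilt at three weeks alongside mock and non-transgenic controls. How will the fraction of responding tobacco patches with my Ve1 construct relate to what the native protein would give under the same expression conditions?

I start by asking what C-terminal tagging relies on. It works best on proteins whose last residues are exposed, are not processed away and are not needed as a free end for binding or sorting. Ve1 is a membrane receptor-like protein with a large extracellular leucine-rich repeat domain, one membrane span and a short cytoplasmic tail. A triple HA tag adds roughly 30 to 40 residues, comparable to the tail itself, so I do wonder whether it could impair the receptor and make every swap look inactive.

For folding, I find that unlikely. The tag is far from the signal peptide and lies across the membrane from the domain that must fold, become glycosylated and perceive Ave1. It is also flexible and hydrophilic, with no bulky fold of its own.

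Signalling deserves more thought. Ve1 has no kinase domain and depends on partners such as SOBIR1 and BAK1. Receptors of this class associate with those partners largely through their extracellular and membrane-spanning regions, and they generally tolerate C-terminal fusions, even ones as large as GFP. The tail sequence can matter without its extreme end having to be free, and the tag leaves that sequence intact. To lower the fraction of responding patches, it would have to push signalling below the threshold for cell death despite 35S expression and five days for the response to develop. I can imagine a small change in abundance or timing, but I see no particular reason for a loss that large. The tagged Ve1 parent would also expose a serious defect before any chimera was interpreted.

I therefore expect your tagged Ve1 to give about the same fraction of responding patches as native Ve1, probably most of those co-infiltrated with Ave1 in responsive tobacco. Ve2 with Ave1, and the receptor-only and Ave1-only patches, should show little or no death. I would use the construct as your baseline as planned.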